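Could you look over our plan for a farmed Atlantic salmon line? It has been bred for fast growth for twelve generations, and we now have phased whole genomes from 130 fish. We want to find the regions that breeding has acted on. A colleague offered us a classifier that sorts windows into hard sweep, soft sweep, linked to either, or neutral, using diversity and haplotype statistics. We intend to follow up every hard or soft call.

Retrain it first, because twelve generations leaves many favored alleles unfixed. Your soft calls will seldom catch unfinished hard sweeps. A model taught only fixation usually labels them linked, however well centered, so you would discard them.

Under your line's history, simulate four extra classes: hard and soft sweeps stopped at frequencies between 0.20 and 0.99, each placed either centrally or in a flanking subwindow. Train on all nine. Expect to regain most unfinished hard sweeps with little accuracy lost elsewhere. Labs report differing results, so test both versions on fresh simulations.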